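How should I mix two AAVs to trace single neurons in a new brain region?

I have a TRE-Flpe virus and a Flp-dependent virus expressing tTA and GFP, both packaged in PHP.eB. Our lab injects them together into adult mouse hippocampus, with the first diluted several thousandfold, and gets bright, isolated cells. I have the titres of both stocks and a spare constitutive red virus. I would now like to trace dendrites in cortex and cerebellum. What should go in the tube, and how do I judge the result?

Choose a new ratio for each cell type. Your hippocampal mixture could give Purkinje cells 30–300 times too little TRE-Flpe driver.

An infected cell lights up only after leaked Flpe recombines the second virus, the amplifier, whose tTA then drives more Flpe. Starting this loop depends on genome copy number, promoter activity and TRE leakiness, all of which differ between cell types.

1. Pick a starting driver:amplifier ratio. Use 1:10,000–1:1,000 for CA1, about 1:300 for cortex and about 1:30 for Purkinje cells.

2. Calculate it as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

3. Keep the amplifier at around 60% of the mixture. With equal titres, 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted red marker give 1:30. Avoid diluting the whole tube, because activation drops nonlinearly as genomes per cell fall.

4. Bracket the ratio with replicates, altering only the driver. Try 1:10, 1:30 and 1:100 for Purkinje cells. For an untested cell type, cover several orders of magnitude, including driver-rich mixtures.

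5. Inject about 250 nl locally, wait three weeks and look at native fluorescence.

6. Count green cells among red target cells. Strong red with little green calls for more driver. Weak red points to delivery or tropism, and a cell type that stays dark may need another serotype.

7. Choose the mixture that gives separable arbors slightly away from the injection centre, where labelling is densest.

At 1:30, expect very roughly a tenth of transduced Purkinje cells to light up, sometimes just one or two per section. That figure rests on little evidence, so let your pilot decide. These ratios do not carry over to Cre drivers, retro-orbital delivery or dividing cells. In longer experiments, check cell health, since sustained tTA and Flpe may be toxic.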